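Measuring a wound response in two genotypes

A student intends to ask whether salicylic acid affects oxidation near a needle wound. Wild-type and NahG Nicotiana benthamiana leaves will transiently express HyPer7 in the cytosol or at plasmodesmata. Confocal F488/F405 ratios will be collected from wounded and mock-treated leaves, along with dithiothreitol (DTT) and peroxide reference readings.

Compare these genotypes using raw ratios or ratios relative to wild-type mock. DTT lowers the ratio in unstressed wild type but raises it in NahG cytosol and plasmodesmata, despite their near-normal resting values. Using it as each group's minimum understates NahG oxidation and can manufacture a genotype effect.

In any calibration, DTT qualifies as a minimum only where 10 mM clearly lowers the ratio against water at three minutes, tested for each genotype, compartment and condition. For this wound experiment, divide every ratio by the mean unwounded wild-type mock for its compartment.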